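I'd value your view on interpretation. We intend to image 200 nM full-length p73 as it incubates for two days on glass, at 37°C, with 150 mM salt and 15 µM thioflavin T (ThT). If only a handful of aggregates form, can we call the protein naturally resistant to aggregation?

"Naturally" assumes that the protein behaves the same without its label, which yours will never be without. Probes can disturb the events they track. Calcium indicators, for example, can make certain mouse neurons so excitable that seizures follow, possibly through calcium buffering.

Your equivalent is ThT touching p73 during assembly. If it interferes, you would credit the protein with resistance supplied by the dye. I can only suspect this for p73, but in its relative, full-length p53, 10 µM inhibits aggregation, probably by binding assembling species, while 1 µM shows single aggregates without significant interference.

Incubate p73 with 0, 0.5, 1, 5 and 15 µM, then equalise the dye and count. Work at the lowest dose that allows live imaging and matches zero. Claim resistance under these conditions only if aggregates stay scarce when grown without dye.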